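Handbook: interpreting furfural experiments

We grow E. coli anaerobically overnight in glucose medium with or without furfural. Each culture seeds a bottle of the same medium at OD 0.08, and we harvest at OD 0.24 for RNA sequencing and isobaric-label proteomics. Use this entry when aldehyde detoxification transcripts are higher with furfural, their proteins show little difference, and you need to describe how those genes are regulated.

The usual reading is post-transcriptional control, but it assumes that RNA and protein reflect the same period. Transcripts reflect the last few minutes, while much of the protein dates from the overnight. Untreated fermenting cells can accumulate acetaldehyde and induce detoxification genes, whereas treated cells can clear furfural and relax. Despite our matched precultures, the control may therefore start with more of these enzymes.

1. Divide inoculation OD by harvest OD. This gives the inherited share of biomass, f, which is one third after our 1.6 doublings.

2. Calculate [fT + (1 − f)r] / [fC + (1 − f)] to see what ratio a stable protein would show without extra regulation. Use the mRNA ratio, assumed constant, for r. T and C are treated and control inoculum protein levels relative to steadily growing controls.

3. Assay both overnights separately. This matters most, because assuming T equals C conceals any reversal. Stationary-phase expression data for each medium are second best. RpoS and TnaA can support carryover, but finding neither does not dismiss it, because affected genes need not be general stress genes.

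4. Check abundances, since masking should leave both bottles rich in protein while control mRNA is low. Standardize RNA and protein log ratios separately, because our labels compress protein differences.

5. Repeat with more dilution, preferably from precultures kept exponential. Allow log2[(C − 1)/0.1] doublings to reduce the control's excess below 10%, or about eight if C is 20. The case for carryover is circumstantial, and protein ratios approaching mRNA ratios are your check.

6. Until then, write "transcripts were induced without a detectable protein difference after 1.6 doublings, plausibly because of inoculum carryover." This claims only what is known. Favor post-transcriptional control if the mismatch outlasts extensive dilution, the protein turns over quickly, or inoculum measurements cannot account for it.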